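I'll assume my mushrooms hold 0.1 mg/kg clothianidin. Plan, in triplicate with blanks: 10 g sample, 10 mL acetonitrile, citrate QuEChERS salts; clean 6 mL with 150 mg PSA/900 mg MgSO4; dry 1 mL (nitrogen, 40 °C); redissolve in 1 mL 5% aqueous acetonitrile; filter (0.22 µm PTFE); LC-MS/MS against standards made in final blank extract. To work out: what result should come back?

The 10 g sample contains 1 µg of clothianidin. Extraction into 10 mL of acetonitrile gives 100 ng/mL, and drying 1 mL and redissolving in 1 mL leaves that unchanged.

Standards in final blank extract correct for ion suppression but not for preparation losses, so could any step lose much? Clothianidin partitions well into acetonitrile once salted out. It is neutral at the citrate buffer's pH, so PSA, which mainly removes acids and sugars, should retain little. It is essentially nonvolatile at 40 °C. Its water solubility of roughly 300 mg/L is about 3,000 times the final concentration, so it should redissolve readily, and it is too polar to stick appreciably to PTFE. Together these steps might cost roughly 10%, comfortably within the usual 70 to 120% recovery range.

Blanks should show no quantifiable clothianidin, and the triplicates should read roughly 90 to 100 ng/mL in the vial. The result should come back close to 0.1 mg/kg, at about 0.09 to 0.10 mg/kg.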